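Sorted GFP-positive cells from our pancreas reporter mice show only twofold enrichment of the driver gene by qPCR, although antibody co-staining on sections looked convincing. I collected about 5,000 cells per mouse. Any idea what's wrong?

My best bet is that the sorted sample contains a lot of other cells. Acinar cells are strongly autofluorescent and so rich in RNA that a few can dominate a small sample. First check your comparison, though: if GFP-positive cells make up half the starting material, as beta cells easily do in isolated islets, twofold over unsorted is about the ceiling. Compare against GFP-negative cells from the same sort.

The quickest test is to run your remaining cDNA for GFP, the driver and an acinar marker such as Cpa1.

- If GFP is also poorly enriched and Cpa1 is abundant, suspect the sort. Set gates on a GFP-negative littermate, plot GFP against a neighboring channel such as PE to exclude the autofluorescent diagonal, and remove doublets and DAPI-positive cells. Wash well to reduce RNA carried over from lysed cells, and use purity mode.
- If reference genes come up late or replicates scatter, suspect degraded RNA or too little input. Keep digestion short, include trypsin inhibitor, keep cells cold afterward, and sort straight into lysis buffer, such as TRIzol LS. Use DNase, intron-spanning primers, a no-RT control and two reference genes, since Cts in the mid-30s won't give reliable ratios.
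- If GFP is strongly enriched but the driver isn't, GFP may be outlasting the driver's mRNA, or the transcript may have fallen during dissociation. Sort bright and dim cells separately and shorten the prep. In a knock-in, also check that your primers can detect the targeted allele, as losing it can halve the signal. Less often, the co-staining is misleading: a BAC or knock-in reporter can retain a piece of the native protein fused to GFP, so the antibody may label every green cell, even the wrong ones. Compare staining with a GFP-negative littermate, and if the pattern differs, sequence the GFP junction and check it against the immunogen.

Five thousand cells is enough for several genes with a low-input kit, so I wouldn't pool mice yet. Next time, sort a few hundred extra onto a slide and look at them. You want at least 90% to be single, intact, green cells. If a clean sort with good RNA still gives twofold, RNAscope for the driver with GFP immunostaining will show whether the reporter tracks current transcription. Choose probes against sequence absent from the reporter transcript.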